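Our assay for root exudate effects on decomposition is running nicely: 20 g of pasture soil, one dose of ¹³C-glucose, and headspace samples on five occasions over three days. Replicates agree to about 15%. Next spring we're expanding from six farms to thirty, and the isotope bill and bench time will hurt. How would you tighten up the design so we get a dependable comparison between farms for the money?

I'd cut isotope analysis to one cumulative measurement per jar and put your replication into independent field samples. First, check whether the 72-hour totals from your six farms tell the same story as the full curves. If timing matters, keep a 24-hour sample too.

- Sample four separate areas per farm, pooling about ten cores from each, and give each composite one glucose jar and one water control. That makes 240 jars.
- Use jars large enough to stay aerobic and below about 1% CO₂, typically 0.5 to 1 litre. For very active soils, use alkali traps with blanks.
- Measure ¹³C in every glucose jar but only one or two controls per farm, giving 150 to 180 analyses.
- If you use 99 atom% glucose, dilute it with unlabelled glucose to about 3 to 5 atom%, after checking your isotope lab's range.
- Standardise depth, storage and moisture, and preincubate for a week.
- Run four batches, each with one composite from every farm and a reference soil, so batch effects can't masquerade as farm differences.

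With 15% variation and four replicates, expect to detect differences of roughly 35% between two farms. Priming, being a subtraction, may be noisier, so check its variance in your existing data. If ranking individual farms matters most, spend the savings on six composites each. For a management comparison, three will usually do, because farms are then your replicates.

This design compares short-term soil carbon loss, which can understate decomposition if microbes respire the glucose while breaking down organic matter for nitrogen. That may matter little in fertile pasture. If you need the broader claim, first check gross nitrogen mineralisation with and without glucose on a few contrasting farms, using one-day ¹⁵N pool dilution.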